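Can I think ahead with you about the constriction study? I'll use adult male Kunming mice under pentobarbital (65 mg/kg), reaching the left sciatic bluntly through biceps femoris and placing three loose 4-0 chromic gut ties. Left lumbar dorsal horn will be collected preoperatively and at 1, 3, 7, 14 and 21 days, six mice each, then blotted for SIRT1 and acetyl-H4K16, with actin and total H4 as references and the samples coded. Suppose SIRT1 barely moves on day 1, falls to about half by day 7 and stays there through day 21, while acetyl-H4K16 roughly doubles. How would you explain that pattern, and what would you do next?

SIRT1 removes the acetyl group from H4K16, so a fall in the enzyme alongside a rise in its acetylated substrate fits together well. Referencing to total H4 also means that a simple increase in histone content would not explain the doubling.

Because your baseline is preoperative, it is fair to ask whether anaesthesia, incision and muscle dissection could produce the change. They would have to do almost nothing on day 1, when their effects should be near their strongest, and then halve spinal SIRT1 through three weeks, by which time the pentobarbital is long gone and the wound has healed. That is unlikely after a small blunt exposure. The delayed, sustained course fits constriction neuropathy much better, so I would not expect the lack of shams to overturn your reading.

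The cellular makeup of the dorsal horn also changes as microglia proliferate, which could shift SIRT1 relative to actin. To halve that ratio by dilution alone, however, the new material would have to roughly double the actin while contributing no SIRT1. Gliosis is unlikely to do that, although a homogenate cannot tell you which cells have changed.

I would read the pattern as a sustained loss of dorsal horn SIRT1 after nerve constriction, with reduced deacetylation the likeliest explanation for the rise in acetyl-H4K16. Whether it contributes to pain is the next question. I would restore SIRT1 locally, by viral expression or an intrathecal activator, and measure mechanical and thermal sensitivity alongside acetyl-H4K16 at about days 7 to 14, including time-matched shams. If you use an activator, check that the SIRT1 inhibitor EX-527 blocks its effect, since compounds such as resveratrol have other targets. Reversal of both acetylation and hypersensitivity would support a causal role, and co-staining SIRT1 with NeuN, Iba1 and GFAP would locate the loss.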